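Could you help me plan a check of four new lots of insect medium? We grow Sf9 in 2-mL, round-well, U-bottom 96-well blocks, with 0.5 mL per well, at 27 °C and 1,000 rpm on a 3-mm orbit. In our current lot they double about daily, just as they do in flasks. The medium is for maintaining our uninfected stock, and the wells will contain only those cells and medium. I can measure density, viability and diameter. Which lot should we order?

Compare every new lot with your current one in the same block, using the same starting culture and your usual 1,000 rpm. That keeps differences between days and cell batches out of the decision.

Shaking speed would need attention if these wells held Hi5 or baculovirus-infected Sf9. Those larger cells can settle in such blocks below about 1,200 rpm on a 3-mm orbit, even when healthy Sf9 grow well. Your cells remain uninfected throughout, and they already match flask growth in this format, so your setting suits the job.

1. Passage the stock a few times in each lot, including the current one, so that carried-over medium does not hide a poor lot.
2. Seed six wells per lot with 0.5 mL of log-phase culture at your normal density. Make a separate set for each counting day, so that sampling does not reduce the culture volume.
3. Scatter the lots across the block, giving each a similar share of edge positions.
4. Apply a breathable seal and incubate at 27 °C and about 70% relative humidity. Finish within four days, because evaporation gradually concentrates the medium.
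5. Mix each well before sampling, and record viable density, viability and diameter at seeding and on days one, two and three.
6. Calculate doubling time over the exponential phase as elapsed time × ln(2) / ln(final density / starting density).
7. Repeat from a later passage, and compare each lot with the reference from its own run.

Decide beforehand how much slower growth you would accept, using your routine records as a guide. Order a lot that meets that limit and maintains normal viability in both runs. If one repeatedly lags, you can reasonably attribute that to the medium.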